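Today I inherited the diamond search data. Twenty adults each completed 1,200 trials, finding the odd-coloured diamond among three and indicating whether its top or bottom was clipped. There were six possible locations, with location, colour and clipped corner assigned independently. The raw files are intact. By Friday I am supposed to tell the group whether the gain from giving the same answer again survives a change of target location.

The obvious move is to cross response repetition with location repetition on the preceding trial. But a null at changed locations would describe only that lag. Answers given two or more trials ago can help at other locations even when the latest does not. That pattern is not firmly established, so I need my own estimate.

I will code eight lags before cleaning, then fit them jointly in a mixed model with response match, colour match, previous occupancy of the target's location, and response-by-occupancy interactions. I am fixing lags two to six as my older window now. I will test changed-location benefit there, at lag one, and as a difference, writing "location-specific" only if both benefits are convincingly negligible.

I also need competing spatial rules. I will sum response matches (±0.5), weighted by λ^(k−1) at lag k and by a function of target distance d: constant, zero unless d = 0, or exp(−d/σ). After fitting each person by maximum likelihood, I will compare AIC, predict reserved blocks and check whether the winner actually follows the lag curves.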